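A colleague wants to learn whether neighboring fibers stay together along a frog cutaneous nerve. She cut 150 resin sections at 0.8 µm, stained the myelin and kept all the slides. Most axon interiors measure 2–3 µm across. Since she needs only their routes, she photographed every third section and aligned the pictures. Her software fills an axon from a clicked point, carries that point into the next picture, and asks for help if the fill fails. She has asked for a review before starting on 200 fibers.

Thinning the series is the usual economy when only routes matter, but it assumes that each step stays about as reliable as before. A 2–3 µm interior covers few pixels, so slight wandering, shape change or misalignment leaves the carried seed outside it. With wider gaps, failures per step climb faster than the number of steps drops. She should expect nearly half again as many corrections from her 50 pictures as from all 150. Using alternate sections would still add about a third.

She should photograph the remaining sections, realign the stack and trace at 0.8 µm, using grayscale images with roughly ten pixels across an axon.

Those penalties rest on limited evidence and may differ in frog nerve. If microscope time is scarce, she can first follow one representative set of fibers over a short stretch at full, half and one-third sampling, comparing total stops over that length. She should also inspect the finished routes for jumps, since an unflagged switch between neighbors could look like real fiber mixing.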